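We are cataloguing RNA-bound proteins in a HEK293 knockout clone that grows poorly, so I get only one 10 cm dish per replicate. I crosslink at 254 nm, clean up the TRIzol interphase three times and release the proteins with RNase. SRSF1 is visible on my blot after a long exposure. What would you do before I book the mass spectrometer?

The usual move is to pool more dishes, but that spends scarce cells on an inefficient crosslinker. Switch to 0.1% formaldehyde in PBS for 10 minutes at room temperature, stop it with 125 mM glycine for 5 minutes, and leave your extraction unchanged. Expect considerably more protein. Only a handful of markers support its cleanliness, so blot equal fractions beside UV, uncrosslinked and no-RNase controls. Look for stronger, RNase-dependent SRSF1 without actin or histone H3. Save irradiation for testing whether your favorite hits touch RNA, since fixation also catches their partners.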